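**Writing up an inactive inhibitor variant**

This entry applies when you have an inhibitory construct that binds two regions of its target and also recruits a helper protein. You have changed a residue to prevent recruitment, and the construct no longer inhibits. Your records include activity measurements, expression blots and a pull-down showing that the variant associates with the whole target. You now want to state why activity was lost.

Blaming the helper now could overlook a broken target contact, because the remaining contact can sustain the pull-down.

1. Delete each target region separately, so that binding must depend on the other.
2. Test both deletions and the whole target against the original and variant inhibitors. The original shows what binding to expect.
3. Keep the activity assay's exact constructs, since selectivity can differ between fragments.
4. Credit the helper only if both contacts persist. Otherwise, report both binding defects, because either or both could explain the inactivity.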